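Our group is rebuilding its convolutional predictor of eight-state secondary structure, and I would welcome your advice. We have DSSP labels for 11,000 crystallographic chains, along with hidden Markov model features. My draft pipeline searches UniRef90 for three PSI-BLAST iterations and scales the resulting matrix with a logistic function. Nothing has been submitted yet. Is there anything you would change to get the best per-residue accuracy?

Keeping only the third profile is standard practice, but it discards the profiles closest to your query. Iteration is good at finding remote homologs, whose helices and strands need not begin and end where yours do. That is probably why accuracy tends to slip with each later round. Stacking the first two profiles may gain you nearly two points while shortening the searches.

Begin by locking away a test set whose chains all have less than 25% identity to your training and validation data.

Then run every complete sequence as follows:

`psiblast -query chain.fa -db uniref90 -num_iterations 2 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm -inclusion_ethresh 0.001 -max_target_seqs 5000`

The high hit limit preserves diversity, while the E-value is simply customary. The last-round flag ensures that the second round's hits actually become a profile. Pilot a few chains to see that both files are written, and duplicate the first profile whenever a search converges early.

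Next, read the 20 log-odds columns from each file and concatenate all 40 with the one-hot residue code, keeping your hidden Markov model features. Reading the neighboring percentages instead can lose two or three points. Drop the logistic function as well, since it flattens differences among strong scores, but expect only a slight gain from that.

Other groups have had mixed outcomes, so verify these choices on your validation set. Train on round 1, round 2 and the stack, and try raw against transformed scores. Repeat with several seeds and bootstrap whole chains to judge the differences. A third block usually just adds computation, though it deserves a try on a subset if many chains return few hits.

Finally, evaluate the chosen model on the locked set once and report that figure, because repeated tuning makes validation accuracy optimistic.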